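Pyranine, a dye that sheds a proton when lit, sheds it more slowly inside small lipid vesicles than in open water. Although very water-soluble, it probably associates with the wall meant merely to contain it.

Agarose, used to hold microbes on filters, raises the background if applied before fluorescent labelling, possibly by retaining dye. Faint cells then go uncounted. In both cases, a material chosen for mechanical reasons seems to collect dissolved molecules.

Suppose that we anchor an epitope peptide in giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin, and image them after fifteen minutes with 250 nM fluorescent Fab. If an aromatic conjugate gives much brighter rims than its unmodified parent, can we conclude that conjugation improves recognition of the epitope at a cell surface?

The bilayer is our holder, and the conjugate may cling to it as those dyes seem to. Because we measure the holder itself, targeted binding would read high, so brightness alone cannot support the conclusion.

Aromatic-conjugated Fabs can bind bare vesicles without epitope, helped by cholesterol, while barely staining antigen-negative cells, which are probably shielded by their glycocalyx. Agarose can be added after labelling, but our membrane must be present throughout, so coat it.

1. Prepare peptide-free vesicles with 0–5 mol% DSPE-PEG2000, keeping the other lipids at 2:2:1.
2. Choose the lowest level that brings the conjugate to the parent's background, usually 2–3 mol%.
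3. Repeat the comparison with no peptide, intact epitope and an alanine mutant. Only intact epitope should give signal.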